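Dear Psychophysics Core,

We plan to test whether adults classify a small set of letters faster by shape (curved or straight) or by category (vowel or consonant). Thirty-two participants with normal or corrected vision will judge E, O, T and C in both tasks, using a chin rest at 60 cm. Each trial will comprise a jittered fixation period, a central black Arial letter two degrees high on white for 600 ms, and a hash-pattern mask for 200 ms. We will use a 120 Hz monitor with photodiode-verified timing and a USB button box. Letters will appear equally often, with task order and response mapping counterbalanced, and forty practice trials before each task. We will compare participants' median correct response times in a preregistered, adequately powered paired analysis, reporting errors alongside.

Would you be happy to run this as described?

A response time includes seeing the letter, reaching a decision and pressing a button, so the first question is whether anything besides the classification rule differs between tasks. The four letters cross the two properties completely: E is a straight vowel, O a curved vowel, T a straight consonant and C a curved consonant. Curvature therefore cannot predict the category answer. Because the same letters appear equally often in both tasks, their legibility and familiarity are matched, as is the number of letters per button.

Participants might learn two letter pairs instead of consulting their knowledge of vowels on every trial. The shape task also groups similar forms, whereas the category task requires separating O from C. A shape advantage could thus appear without any general difference between visual and linguistic processing. That would undermine a claim about processing stages, but the stated question is which classification is faster for this small set, and visual grouping is a legitimate part of that answer.

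The mask could matter if it interrupted identification more than curvature detection. However, a high-contrast letter two degrees tall should be identified well within 600 ms, and the mask arrives at the same time in both tasks. Display timing is verified, while any button-box delay is common to both conditions and should cancel in the paired difference.

Carryover from the first rule could slow the second task, since two letters change buttons. Practice before each task reduces this, and counterbalancing spreads it across conditions. Faster responses could also reflect less caution, but the accompanying error rates would expose a substantial trade of accuracy for speed.

The study should go ahead as described. None of these risks seems likely to create or conceal a meaningful difference in the comparison being asked about. Confidence is high that the design will show which rule adults apply faster to these four letters, provided a difference of the planned size exists.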